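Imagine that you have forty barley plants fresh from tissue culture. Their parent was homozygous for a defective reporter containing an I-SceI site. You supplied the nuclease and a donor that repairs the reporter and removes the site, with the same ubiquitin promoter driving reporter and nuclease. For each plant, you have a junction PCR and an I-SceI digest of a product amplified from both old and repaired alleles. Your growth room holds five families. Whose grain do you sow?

Most of you will pick a half-cut plant with a perfect junction. But think about that shared promoter. The donor can recombine with itself, build the junction, and land anywhere. Add a small mutation at one target allele, and you have a convincing false heterozygote. Even a true replacement may occupy only a sector that never makes grain.

So look first for lanes where nothing cuts, beside a parental control that cuts completely. Both sites are gone, which probably means the nuclease acted strongly and early, just what heritable replacement needs. Take those plants if they have any junction band, even an oversized one, because a real event can use end joining on one side. Half-cut plants get the leftover space.

This rule rests on very few events, and end joining can erase both sites without replacing anything. You must therefore self each plant and test about twelve offspring, looking for ones that keep the junction and carry only the donor-derived allele at the target. Then check both ends by blotting and long-range PCR.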